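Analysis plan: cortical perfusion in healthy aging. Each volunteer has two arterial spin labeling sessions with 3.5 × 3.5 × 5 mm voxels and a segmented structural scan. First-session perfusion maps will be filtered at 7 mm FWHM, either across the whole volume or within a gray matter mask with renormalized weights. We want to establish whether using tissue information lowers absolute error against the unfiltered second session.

A shared 7 mm width cannot settle this, because cortex is about one voxel thick here and the masked filter pools far fewer measurements. We will therefore add two arms: unfiltered maps, and an unmasked Gaussian narrowed to give equal noise reduction. For each volunteer, matching will use the gray matter median of 1/Σw², where the weights w sum to one and include any resampling. Because perfusion noise is spatially correlated, we will also check residual variance. Tissue information will be credited with improving accuracy only if masking outperforms both added arms.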